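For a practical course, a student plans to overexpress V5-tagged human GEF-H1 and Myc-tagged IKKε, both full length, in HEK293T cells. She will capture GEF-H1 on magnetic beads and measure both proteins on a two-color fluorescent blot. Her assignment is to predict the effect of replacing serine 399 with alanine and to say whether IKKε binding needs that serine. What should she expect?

The IKKε signal comes from complexes formed in living cells, so it reflects both GEF-H1's binding surface and the phosphates that the cells attach to it.

**1. What will S399A show, and why is that insufficient?**

She should expect no detectable IKKε binding. However, S399A raises phosphorylation at the inhibitory residue S886, which accounts for at least part of the loss. An empty lane therefore cannot establish a missing contact.

**2. What should she add?**

She should include S886A and S399A/S886A alongside wild type and S399A, and also probe the precipitates with a phospho-S886 antibody. After dividing each signal by captured V5, she should compare the singles with wild type and the double with S886A. That reference matters because S886A alone increases binding.

**3. What should she expect then, and what follows?**

Phospho-S886 will be higher in S399A, and IKKε will reappear with the double. Binding equal to S886A would point to regulation, while weaker binding would leave room for a contribution from S399. In either case, she should answer that S399 is not essential for IKKε binding.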